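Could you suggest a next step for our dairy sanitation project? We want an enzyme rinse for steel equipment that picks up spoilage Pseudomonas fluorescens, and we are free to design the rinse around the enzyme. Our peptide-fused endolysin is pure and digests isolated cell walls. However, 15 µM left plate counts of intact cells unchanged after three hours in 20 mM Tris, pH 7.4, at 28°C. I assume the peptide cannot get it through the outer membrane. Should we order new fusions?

Hold the order until you have tried other solutions. With some fusions, Tris near neutrality conceals thousandfold or greater killing that appears in HEPES or at higher pH. This is not well mapped across species, but you can check yours in a few days.

First, prepare four suspensions of washed cells at roughly a million CFU/mL: Tris at pH 7.4, Tris at 8.0, HEPES at 7.4 and HEPES at 8.0, all 20 mM. Keep 28°C, which suits your organism, and measure pH there.

Next, treat half of each with enzyme and half with the same volume of low-salt storage buffer. Neutralize and plate at 0, 1, 3, 6 and 12 hours. Score each pair as log10(untreated CFU/treated CFU), using the detection limit for empty plates. Discard conditions that kill untreated cells.

If any condition reaches one log, confirm it with three independent cultures and titrate from 2.5 to 40 µM, since more is not always better. If none does, move on to new fusions.

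Finally, test on steel with milk residue, plant water and realistic temperatures and contact times. Salt or cold can erase activity seen in buffer.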